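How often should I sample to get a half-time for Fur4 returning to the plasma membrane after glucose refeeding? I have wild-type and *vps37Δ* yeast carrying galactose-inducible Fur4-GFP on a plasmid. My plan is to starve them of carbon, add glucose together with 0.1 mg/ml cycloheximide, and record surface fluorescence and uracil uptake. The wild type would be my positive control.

Take the cycloheximide out of the refeeding medium. Although recycling is commonly expected to continue without translation, that dose prevents detectable Fur4-GFP return in exactly your *vps37Δ* setup. Why it does so is unresolved, but no sampling schedule will get a half-time from a flat trace.

Use the promoter to stop synthesis:

1. Induce with galactose for 90 minutes.
2. Add glucose for 20 minutes to shut expression off.
3. Wash into carbon-free medium and starve for 60 minutes.
4. Take a baseline sample, restore glucose, and follow surface fluorescence and uracil uptake for an hour.

Expect the permease to reappear in *vps37Δ* within that hour, with a rise in uptake. Wild-type cells show no return, so they cannot be your positive control. Keep them as a check on leftover synthesis.

Start by sampling every five to ten minutes, tighten the spacing if the rise is steep, and read your half-time from the drug-free *vps37Δ* curve.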